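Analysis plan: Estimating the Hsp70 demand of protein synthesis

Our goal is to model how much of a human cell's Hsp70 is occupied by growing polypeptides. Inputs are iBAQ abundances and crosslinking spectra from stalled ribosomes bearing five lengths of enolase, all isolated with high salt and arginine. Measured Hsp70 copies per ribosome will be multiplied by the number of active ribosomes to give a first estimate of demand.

Before scaling up, we will establish what Hsp70 is holding. Washing may remove the 40S and create ribosomal binding sites, so the ratio is not automatically a lower bound. Evidence for this mechanism is limited.

We will divide abundances by the large-subunit mean, assess 40S loss and compare Hsp70 across lengths. The deciding analysis will search crosslinks against every recovered protein, requiring detectable enolase links as a control.

Length-dependent occupancy with Hsp70–enolase links will enter the model. Constant occupancy with only ribosomal links will be excluded as probable background, and demand will await gentler or in-cell measurements.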